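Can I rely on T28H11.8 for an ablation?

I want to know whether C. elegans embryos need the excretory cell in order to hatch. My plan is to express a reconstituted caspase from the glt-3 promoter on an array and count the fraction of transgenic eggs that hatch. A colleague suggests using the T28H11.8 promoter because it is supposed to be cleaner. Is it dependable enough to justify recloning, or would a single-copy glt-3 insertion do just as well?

Reclone with the 785 bp upstream of the T28H11.8 start codon, and verify it in your own lines. Existing glt-3 reporters are expressed in other embryonic tissues, so your original construct could kill other cells and block hatching that way. Going to single copy is no guarantee of removing that expression.

The case for the new fragment's specificity is good: its reporter is detectable only in the excretory cell, in embryos as well as larvae. Its timing is less assured for your purpose. It is on by the threefold stage, which might leave too little time to kill the cell before hatching.

1. Build a reporter with the identical fragment, at the copy number you will use for the caspase.
2. Image whole embryos from early development until hatching. Use animals without caspase, so that any other expressing cells survive to be seen. Reject lines with expression elsewhere.
3. In the ablation lines, use DIC and an independent marker to establish when the excretory cell dies and whether its neighbors survive.
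4. Score hatching alongside nontransgenic siblings and a line carrying the promoter without caspase.
5. Interpret each outcome against the time of death. An egg that hatches while the cell is still intact says nothing about whether the cell is needed.

If you later use this driver with ZIF-1 to remove a single ZF1-tagged protein, add driver-only and tag-only controls. The embryo's own ZIF-1 degrades tagged proteins in early somatic cells, which makes some tagged alleles lethal. Use zif-1(gk117) for a protein needed at that stage.

For now, make the T28H11.8 caspase lines and base your hatching counts on embryos in which you have confirmed that this cell alone dies well before hatching is due.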